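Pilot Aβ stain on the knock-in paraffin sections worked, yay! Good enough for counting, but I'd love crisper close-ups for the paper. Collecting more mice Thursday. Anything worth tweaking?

Great news! The tweak worth trying on Thursday is the fixative. In APP knock-in mice, PFA followed by formic acid retrieval can leave plaques hazy, possibly because they are too weakly fixed to withstand the acid. Aβ42 staining changes little, but N-terminal Aβ and Aβ38 can look much more solid after Bouin's or Davidson's fluid. If you used PFA, put one hemisphere from a few mice into either for a day, straight after a PBS flush, then embed, stain and compare the two sides.

For counting alongside the pilot animals, keep the same staining, fixative and timing, typically fresh 4% PFA for about 24 hours at 4°C in at least ten tissue volumes. Flush until the outflow is clear, since leftover blood adds background. Lift the brains out gently to avoid forceps marks.

You can try better imaging on the slides you already have. Use a 40× or 63× oil objective with a numerical aperture of 1.3 to 1.4 and a No. 1.5 coverslip. For fluorescence, take a confocal stack at 1 Airy unit with roughly 0.3 µm steps, keep the plaque cores below saturation, and project just a few planes. Widefield with deconvolution is a good substitute. For DAB, set Köhler illumination and keep the counterstain light. If things still look hazy, cut a few sections at 3 to 4 µm for the figure.

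If you want to show whole plaques in 3D with their surrounding glia, set aside a spare hemisphere. Fix it in PFA, sink it in 30% sucrose and cut 30 to 40 µm frozen sections for free-floating staining. Use those for pictures only, as their counts won't be comparable with paraffin.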